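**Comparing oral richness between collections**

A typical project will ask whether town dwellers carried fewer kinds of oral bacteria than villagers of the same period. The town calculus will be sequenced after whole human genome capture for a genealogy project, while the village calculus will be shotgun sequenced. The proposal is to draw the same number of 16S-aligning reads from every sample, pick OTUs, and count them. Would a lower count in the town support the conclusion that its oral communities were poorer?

A hasty analysis could credit town life with a difference produced in the laboratory. For reasons still unknown, the capture workflow roughly halves the proportion of apparent 16S reads in calculus that receive an OTU. Equal 16S inputs would leave the town with about half the assigned depth, and shallower samples reveal fewer OTUs. The plan cannot support the conclusion as written.

1. **Use uncaptured town aliquots if they can be spared.** Running both collections through the unchanged shotgun workflow removes the difference in preparation.

2. **Otherwise, sequence a few libraries with and without capture.** Village libraries can serve if necessary. Pairs separate the effect of the workflow from that of the population, and show whether your protocol behaves like the single MYbaits round for which the drop is known.

3. **Subsample the pairs to equal totals and process them alike.** Differences in effort or settings would otherwise obscure the comparison.

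4. **Count unique apparent 16S reads and unique assigned reads per million sequenced.** Retain duplicates in the denominator, because they consume sequencing. The 16S proportion alone is no guide, since it does not fall after capture.

5. **Let assigned yield decide whether to sequence more.** If it holds, unassignable reads are padding the 16S count and extra depth is unnecessary. If it drops, first try increasing depth by the uncaptured yield divided by the captured yield. Confirm a gain in unique assigned reads, because repeats add no information.

6. **Rarefy after OTU assignment.** This is the essential change to the proposal. Choose one depth from the assigned counts and apply it to both collections, so that each has the same opportunity to reveal taxa.

7. **Compare richness within the pairs at that depth.** Captured and shotgun calculus have similar overall phylum proportions, but this does not guarantee agreement for OTUs.

8. **Match the claim to the outcome.** If the pairs agree and the town remains lower, report the richness difference. If they disagree, restrict the comparison to phylum composition.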